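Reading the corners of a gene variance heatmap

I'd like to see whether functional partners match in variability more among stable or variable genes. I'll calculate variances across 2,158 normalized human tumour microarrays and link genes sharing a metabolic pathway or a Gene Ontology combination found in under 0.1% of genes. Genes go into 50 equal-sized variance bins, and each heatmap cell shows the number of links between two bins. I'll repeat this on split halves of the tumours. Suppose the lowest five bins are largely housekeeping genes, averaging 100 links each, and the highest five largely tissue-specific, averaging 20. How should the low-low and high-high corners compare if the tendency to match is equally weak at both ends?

Your bins hold equal numbers of genes, but the heatmap counts links, so we need to know what it would show with no matching at all. One possibility is that the network's structure alone produces hot spots, since pathways and shared annotations create dense cliques. But if genes were assigned to nodes at random, those cliques would scatter across the bins, giving a noisy but flat map. That would not systematically favour either corner.

What matters here is that link number tracks variance. Without any preference for similar partners, the expected count between two bins is proportional to the product of their total links. Your low bins have five times as many link ends as your high bins, and that factor enters on both axes. Split halves will reproduce the effect, because they share the same network and nearly the same variance ranking. Shuffling gene labels would also mislead, since it erases the association between link number and variance and makes the bright corner look significant.

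With equally weak matching at both ends, the low-low corner should therefore hold roughly 25 times as many links as the high-high corner. Even the low-high corners should be brighter than high-high, by about fivefold with consistent counting. The raw map would suggest that stable genes match much more strongly when they do not. Divide each cell by its expectation under rewiring that preserves every gene's link count and variance bin. On that scale, both corners should sit similarly and slightly above one.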